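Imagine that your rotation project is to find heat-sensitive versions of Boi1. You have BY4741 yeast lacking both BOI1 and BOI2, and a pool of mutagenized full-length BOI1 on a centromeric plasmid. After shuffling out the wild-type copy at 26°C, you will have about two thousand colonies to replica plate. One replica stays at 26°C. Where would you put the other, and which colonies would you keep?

Most of you will say 37°C, expecting it to catch everything a milder plate would. But in this strain, some of these mutants fail at 35°C and grow quite well at 37°C. You would see two healthy replicas and throw a useful allele away.

So put the second replica at 35°C and score after two days. With any other gene, carry the same habit along: trust a restrictive temperature once you have watched your mutant fail there. For this project, pick whatever grows at 26°C and fails at 35°C, even if it flourishes at 37°C.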